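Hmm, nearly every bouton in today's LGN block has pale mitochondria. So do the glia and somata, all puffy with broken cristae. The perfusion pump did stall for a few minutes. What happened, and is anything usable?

The stall most likely left the tissue ischaemic before it fixed, swelling mitochondria in every cell type. Pallor therefore no longer identifies retinal boutons.

- Check other blocks from this animal, since perfusion can be patchy. Compact glial mitochondria with intact cristae mark the better areas.
- Where membranes and synapses remain crisp, qualitative work or identification by an existing tracer may be possible.
- Exclude affected tissue from size measurements, mitochondrial analysis and retinal counts based on morphology. Further fixation won't reverse the damage.

Next time, test the pump beforehand, keep the flush under about 30 seconds, and have a primed gravity line of fixative ready on a three-way tap.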